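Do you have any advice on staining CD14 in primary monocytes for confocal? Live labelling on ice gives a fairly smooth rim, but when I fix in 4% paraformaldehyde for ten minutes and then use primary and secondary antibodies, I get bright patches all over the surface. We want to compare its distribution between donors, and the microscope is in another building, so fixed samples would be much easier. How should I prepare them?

I would label live on ice with a directly conjugated anti-CD14, wash, and then fix with paraformaldehyde plus a little glutaraldehyde. Your patches are most likely antibody-induced clusters. CD14 is GPI-anchored and can remain mobile after a short paraformaldehyde fixation, so the primary and secondary antibodies gather it together.

- Block Fc receptors for 10 to 15 minutes on ice with human IgG or a commercial blocker, since monocytes bind antibodies avidly.
- Stain for 30 minutes on ice, starting at about 5 µg/ml, and wash twice in cold buffer. Choose a photostable dye such as Alexa Fluor 647, which also avoids most glutaraldehyde autofluorescence.
- Add cold 4% paraformaldehyde with 0.2% EM-grade glutaraldehyde in PBS. Leave for 10 minutes on ice, then 20 minutes at room temperature.
- Quench with 100 mM glycine for 10 minutes. If background is troublesome, use fresh 1 mg/ml sodium borohydride, checking that your dye tolerates it.
- Skip permeabilisation, since detergent can redistribute CD14. Store in PBS at 4°C in the dark and image within a day or two. Glass-bottomed chambers travel well and avoid squashing the cells.

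Before collecting donors, split one sample between live labelling, this protocol, and your current fixation with and without a secondary on the conjugated primary. Patches that appear only with the secondary confirm crosslinking. If they persist without it and disappear with glutaraldehyde, the fixation was still inadequate. Include unstained and isotype controls.

If you need a secondary for brightness, apply it only after the glutaraldehyde fixation and quench. You can also fix before the primary, provided your epitope survives. Should clustering persist, a labelled Fab is the best fallback because it cannot crosslink.

Keep isolation method, time to fixation and microscope settings the same across donors, and avoid CD14 selection beads, which can occupy and cluster your target. Image about 30 cells per donor, and treat the donor as the replicate.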